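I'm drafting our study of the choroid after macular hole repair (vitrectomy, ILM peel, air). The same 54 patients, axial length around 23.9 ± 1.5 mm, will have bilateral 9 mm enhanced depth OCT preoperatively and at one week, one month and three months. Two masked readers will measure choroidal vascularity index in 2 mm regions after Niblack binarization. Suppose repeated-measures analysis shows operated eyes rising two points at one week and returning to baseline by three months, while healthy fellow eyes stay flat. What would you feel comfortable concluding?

If this conclusion turned out wrong despite masked readers and flat fellow eyes, I would look first at the conversion of brightness into vessel area. Both readers process the same images, and the fellow eye shares none of the surgical changes in optics, so neither check would expose an imaging artefact.

Could residual air or haze supply two points at one week? Air clears much faster than long-acting gas, and any remnant should by then sit above the macular imaging path in a seated patient. Niblack thresholding also follows the local mean and standard deviation, so uniform dimming largely cancels. Blur and noise do not cancel, and visibly degraded scans could shift the index that much. However, moving the mean of 54 eyes would require widespread degradation or large errors in a subset, which seems less likely after uncomplicated surgery. I would check that individual changes do not track scan quality.

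I also wonder about the hole itself, which lets extra light reach the choroid before repair. But it occupies only part of a 2 mm region, and closure is lasting. That artefact should produce a persistent step, which fits poorly with a return to baseline.

Then there is the meaning of a ratio. The index can rise through larger lumens or less stroma, and inflammation, pressure changes and postoperative drops all accompany the operation. These limit what I can say about mechanism without undoing the time course.

I would be comfortable concluding that macular hole repair was followed by a small, transient rise in choroidal vascularity index, about two percentage points at one week, with no detectable difference from baseline at three months and no detectable change in fellow eyes. A reversible postoperative choroidal response is the likeliest reading. I would report luminal and stromal areas alongside it, without claiming increased blood flow or attributing it to one surgical step.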